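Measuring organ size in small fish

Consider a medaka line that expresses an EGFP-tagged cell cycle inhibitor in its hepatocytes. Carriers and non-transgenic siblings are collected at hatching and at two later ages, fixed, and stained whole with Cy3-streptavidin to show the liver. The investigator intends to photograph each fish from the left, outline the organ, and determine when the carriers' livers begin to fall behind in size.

The transgene acts on the very cells that supply the stain's target, endogenous biotin. Disturbed hepatocytes may stop staining while the organ remains, so an identical protocol can exaggerate shrinkage in carriers alone. Zebrafish livers overexpressing UHRF1 lose staining between 5 and 7 days after fertilization. Whether medaka behave similarly must be checked.

Omit peroxide bleaching and confirm that EGFP survives processing, using anti-GFP if necessary. Photograph both channels at every age. Green liver without Cy3, beside normally stained siblings, points to biological loss of staining, which should be recorded separately.

Choose an age when carriers show both signals, and outline each liver independently in each channel. Calculate d = ln(EGFP area / Cy3 area). The ratio exp(mean d) should have a confidence interval close to one relative to the effect sought, and d should be unrelated to size.

If so, measure carriers by EGFP and siblings by Cy3 throughout, reporting projected areas and labels. Otherwise, use sections or an independent reporter in both groups. Later agreement remains an assumption, so examine some older livers anatomically.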